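It is tempting to conclude that a gel band surviving RNase H is not an R-loop, a structure in which RNA displaces one DNA strand. Yet some survive mild digestion when the displaced strand folds into a quadruplex, probably because that fold is so stable. Counting by digestion counts only the digestible forms.

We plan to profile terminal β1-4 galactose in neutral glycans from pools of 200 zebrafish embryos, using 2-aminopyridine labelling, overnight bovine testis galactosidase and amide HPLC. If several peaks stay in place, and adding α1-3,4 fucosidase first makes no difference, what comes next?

This assay also equates being present with being cleaved, so any resistant variant drops out of the total. Unmoved peaks correspond to the surviving band, and scoring them negative would understate galactose.

Zebrafish glycans can have a β1-4 galactose cap on the galactose of Lewis x, which defeats both enzymes. Their failure cannot show absence, even when ordinary standards digest.

1. Determine each peak's composition by LC-MS.
2. Flag hexoses beyond three core mannoses and one galactose per antenna. Use MS/MS to distinguish caps from extra mannose.
3. Validate any replacement β1-4-specific galactosidase on a known capped glycan.
4. If it passes, apply it, then fucosidase, then galactosidase again, looking for losses of 162, 146 and 162 Da per capped antenna. Otherwise leave the peak unresolved pending structural analysis.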